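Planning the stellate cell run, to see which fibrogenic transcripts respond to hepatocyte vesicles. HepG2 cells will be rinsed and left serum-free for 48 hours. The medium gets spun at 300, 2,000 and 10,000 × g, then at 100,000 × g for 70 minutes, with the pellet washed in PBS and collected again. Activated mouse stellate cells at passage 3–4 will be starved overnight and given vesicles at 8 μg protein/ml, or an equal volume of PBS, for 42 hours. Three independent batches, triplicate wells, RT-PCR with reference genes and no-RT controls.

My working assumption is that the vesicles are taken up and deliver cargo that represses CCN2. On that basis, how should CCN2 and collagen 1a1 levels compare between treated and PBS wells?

Let's start from the assumed cargo and work downstream. Activated stellate cells express plenty of CCN2 and collagen 1a1, and CCN2 helps sustain their collagen expression. Repressing it should therefore pull collagen down too, and 42 hours gives even the fairly stable collagen message time to respond.

Could overnight starvation leave us with no room to see a fall? It would have to return the cells almost to quiescence, whereas passage 3–4 cells on plastic stay activated through stiffness and their own TGF-beta. We should still have a strong baseline.

Could the pellet carry something that pushes the other way, such as TGF-beta or debris from starved HepG2 cells? It would have to outweigh the repression in cells that are already activated. The clearing spins and PBS wash remove most debris and soluble protein, so reversal is unlikely, although the PBS comparison strictly tests the whole preparation.

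On your assumption, we expect both CCN2 and collagen 1a1 transcripts to be lower in treated wells than in PBS wells, with stable reference genes and blank no-RT controls. Collagen will probably fall less, since it responds indirectly and has other drivers. A parallel fall would fit your model, though it wouldn't by itself prove that CCN2 mediates the collagen change.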